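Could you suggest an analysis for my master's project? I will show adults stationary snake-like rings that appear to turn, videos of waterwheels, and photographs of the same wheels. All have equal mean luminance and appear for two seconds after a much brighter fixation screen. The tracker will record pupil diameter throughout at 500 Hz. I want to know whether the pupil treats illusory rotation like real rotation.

Most people would discard the first second as light reflex and average the rest. That loses the clearest difference. From about a third to half a second after onset, pupils keep dilating to videos and photographs, but constrict to illusions before widening again. Seen late, that recovery can pass for ordinary dilation, and a two-second mean hides the dip too.

Begin by subtracting each trial's mean diameter over the last 500 ms of fixation, and plot all three categories from onset. Then prespecify three scores, checking their timing in a pilot: the slope of a line fitted from 400 to 650 ms, the mean over the final second, and the mean over both seconds. Compare categories within observers and report every score. A negative slope indicates constriction.

The dip might reflect seeing motion, or just the onset of contrast and fine detail. Interleave rings reordered to cancel the illusion, matched for luminance, contrast and spatial frequency, and collect motion ratings afterwards. Argue for a perceptual contribution only if those controls lack the same dip and it tracks ratings within observers.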